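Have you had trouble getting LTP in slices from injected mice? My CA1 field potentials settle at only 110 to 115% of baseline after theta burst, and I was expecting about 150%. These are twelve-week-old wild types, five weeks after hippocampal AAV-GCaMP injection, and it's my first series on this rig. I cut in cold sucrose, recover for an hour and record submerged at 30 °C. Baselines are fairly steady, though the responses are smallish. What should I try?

My first suspect is slice health or oxygenation, given the small responses and an unfamiliar submerged rig. AAV-GCaMP injection is usually compatible with LTP. The quickest test is to interleave uninjected, age-matched mice: if they also give 110%, work on the first two items.

1. The slices may be struggling. Perfuse well-carbogenated ACSF at 3 to 4 ml/min, ideally reaching both faces. Recover at 32 to 34 °C for 30 minutes, then at least an hour at room temperature. A large fibre volley with a small fEPSP suggests poor health. If that persists, try NMDG recovery.

2. Induction may be too weak. Stimulate at 40 to 50% of maximum slope, with about 2.5 mM calcium and 1.3 mM magnesium. Give ten bursts at 5 Hz, each of four pulses at 100 Hz, in three trains 20 seconds apart.

3. If only injected slices fail, suspect overexpression or injection damage. Look for GCaMP-filled nuclei, record away from the track, and compare the opposite hemisphere if it was uninjected. Try three to ten times less virus and record at about three weeks.

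If controls still fail, try two one-second 100 Hz trains, then 50 to 100 µM picrotoxin with CA3 cut away. Borrowing slices from someone who routinely gets LTP will separate your preparation from the rig in a day.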